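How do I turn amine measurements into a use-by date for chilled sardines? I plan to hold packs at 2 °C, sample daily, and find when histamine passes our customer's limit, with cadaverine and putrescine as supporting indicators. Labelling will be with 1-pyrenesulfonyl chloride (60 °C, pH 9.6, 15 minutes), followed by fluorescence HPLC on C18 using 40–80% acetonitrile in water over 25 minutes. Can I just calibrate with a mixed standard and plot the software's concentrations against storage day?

The normal setup gives each amine one window and ignores leftover peaks, but that misreads histamine in your system. Fully labelled histamine comes out as three peaks over about eight minutes, all with the same doubly labelled mass. The last is only about half a minute behind cadaverine, so cadaverine building up during storage could be counted as histamine and shift your date. Sort this out before fitting any storage curve.

1. Label and run each amine on its own. Cadaverine and putrescine will give one peak apiece. For histamine, use two concentrations and a reagent blank, and watch the complete run with excitation at 350 nm and emission at 486 nm. Keep the peaks that track concentration, are absent from the blank and show [M+H]+ at m/z 640–641.

2. Adjust the separation until cadaverine and the last histamine peak reach a resolution of at least 1.5. Check an aged sardine extract as well as your standard.

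3. Add the three histamine areas for every standard and sample. You get a linear calibration this way, but I can't tell you that it does better than one peak. Check your own line and repeat injections, for which roughly 4% RSD is reasonable.

4. Compare each peak's percentage of the total in standards and in spiked fresh and aged fish. If the percentages move and the peaks respond differently, the total could mislead you.

5. Use standard addition, because fish changes the slope and a 1,7-diaminoheptane internal standard won't cancel that. Spike extract portions at several levels before labelling, regress area on added concentration, and divide intercept by slope. Convert to mg/kg. How much this improves recovery in sardines is uncertain, so also take spiked fish through the extraction.

Once those checks pass, plot the summed-area histamine results for replicate packs against day, and set the date a safe margin before the earliest crossing, or sooner if other spoilage criteria require it.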